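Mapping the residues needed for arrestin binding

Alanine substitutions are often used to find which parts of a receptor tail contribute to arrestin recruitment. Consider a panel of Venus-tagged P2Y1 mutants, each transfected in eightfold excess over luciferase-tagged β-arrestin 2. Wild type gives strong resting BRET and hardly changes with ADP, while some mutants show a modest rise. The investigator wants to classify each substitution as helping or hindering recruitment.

Ranking these increases could label a weakened mutant as improved. Abundant P2Y1 recruits arrestin constitutively, so wild type may simply have no room to respond. Before classifying anything, hold arrestin plasmid at 100 ng per six-well transfection and screen each receptor from 1,000 down to 1 ng, balancing with empty vector. Test vehicle, 10 µM ADP and 10 µM of the inverse agonist MRS2500. A fall with MRS2500 and little rise with ADP signals excess receptor. Compare mutants at matched expression where wild type gives its largest reproducible rise.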